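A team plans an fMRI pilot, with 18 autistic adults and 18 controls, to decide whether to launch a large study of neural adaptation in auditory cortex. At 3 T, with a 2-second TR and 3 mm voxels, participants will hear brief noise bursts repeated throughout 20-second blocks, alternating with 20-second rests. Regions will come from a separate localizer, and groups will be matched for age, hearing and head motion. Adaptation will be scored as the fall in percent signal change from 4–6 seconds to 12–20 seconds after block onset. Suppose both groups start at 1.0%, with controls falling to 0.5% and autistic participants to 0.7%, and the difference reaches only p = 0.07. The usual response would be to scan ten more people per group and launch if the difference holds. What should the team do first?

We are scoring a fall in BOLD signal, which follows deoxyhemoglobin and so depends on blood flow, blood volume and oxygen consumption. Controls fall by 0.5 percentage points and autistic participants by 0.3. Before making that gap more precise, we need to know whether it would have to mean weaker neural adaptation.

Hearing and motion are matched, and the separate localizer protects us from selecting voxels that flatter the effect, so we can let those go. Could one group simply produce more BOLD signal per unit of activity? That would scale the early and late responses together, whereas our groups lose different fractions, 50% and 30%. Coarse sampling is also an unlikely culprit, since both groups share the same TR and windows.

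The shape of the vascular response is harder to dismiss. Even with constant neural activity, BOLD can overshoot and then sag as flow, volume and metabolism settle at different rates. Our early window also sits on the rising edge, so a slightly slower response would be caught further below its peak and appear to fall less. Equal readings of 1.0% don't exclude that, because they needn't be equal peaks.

What would we see if nobody adapted at all? Every burst would add an identical response, and the signal could sag only if that response had a late negative part, an undershoot, which accumulated through the block. Stopping the bursts would then produce the same pattern upside down. The positive parts would end first, leaving the signal below baseline by roughly as much as it had sagged.

That gives us a prediction. If undershoot explains our gap of 0.2 percentage points, the autistic group should dip less after the block, by something of that order. The size is only a guide, because BOLD responses don't add perfectly, and our two windows can't tell us whether the prediction holds. But we have already recorded the rests.

We should first compare the groups' undershoots at about 26 to 30 seconds after onset. Then we should model the block as a train of identical responses, matching each group's rise and setting the negative part to reproduce its measured dip. If that alone recreates the plateau gap, we have no grounds yet for launching an adaptation study. If a gap remains, adaptation is more credible, though at p = 0.07 chance is still a candidate, and that is when more scanning would be useful.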